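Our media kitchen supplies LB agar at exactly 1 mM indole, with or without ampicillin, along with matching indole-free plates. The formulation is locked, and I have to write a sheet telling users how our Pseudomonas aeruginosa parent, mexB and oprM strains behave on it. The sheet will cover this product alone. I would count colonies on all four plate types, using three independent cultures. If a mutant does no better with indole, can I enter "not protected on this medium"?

Yes, you can. Trouble arises when someone turns a result at one indole concentration into a claim that a gene is required. On ampicillin agar, P. aeruginosa lacking the efflux gene mexB or oprM loses protection at one concentration yet has it at another, so that claim calls for lower and higher doses. Your sheet describes a locked formulation, and behaviour at other concentrations cannot change what users will see on it.

Spot serial dilutions of each culture on the four plate types. Keep the indole plates in their own closed container, as the vapour protects the related P. putida. Count at 24 hours and correct for dilution, recording empty spots as below the detection limit.

For each strain, divide the ampicillin count by the antibiotic-free count, once with indole and once without. Enter "protected" where the fraction is consistently higher with indole. Otherwise, with the parent responding, enter "protection not detected on this medium". Put the indole and ampicillin concentrations in the heading and issue the sheet.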